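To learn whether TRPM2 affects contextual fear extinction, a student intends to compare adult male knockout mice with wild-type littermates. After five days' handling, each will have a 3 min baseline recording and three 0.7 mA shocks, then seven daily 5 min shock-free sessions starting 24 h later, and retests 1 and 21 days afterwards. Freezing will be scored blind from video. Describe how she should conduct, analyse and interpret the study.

I first ask what else could separate these mice. Littermates share background and rearing, but knockouts might be more active or less anxious, and so freeze less at the same level of fear. Subtracting baseline freezing wouldn't cancel that, because both groups will be near zero before the shocks. Distance moved during those three minutes is more informative. Still, an activity difference large enough to mimic faster extinction should also lower freezing after the shocks and at first recall. A gap that emerges only with repeated exposure would be hard to explain that way, and her design can distinguish these patterns.

I also wonder whether both groups will start with the same memory, since TRPM2 contributes to sensory signalling and plasticity. A 0.7 mA shock is well above detection threshold, so I expect both to condition, but she can compare shock reactions and freezing early in the first extinction session. Expressing everything as a percentage of initial freezing wouldn't reliably remove a starting difference, particularly near the ceiling.

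She can go ahead as planned, keeping chamber, odour, lighting and time of day constant, interleaving genotypes and keeping shocked mice away from those waiting. She should define freezing beforehand, for example as at least one second without movement except breathing. I would analyse percentage freezing over the seven sessions with a mixed model accounting for mouse and litter, taking the genotype by session interaction as the main test. Similar baseline activity and initial recall followed by a steeper knockout decline would mean that TRPM2 loss facilitates extinction, while a shallower decline would mean impairment. The 1-day retest measures retention, and the change by day 21 measures spontaneous recovery. If knockouts freeze less from the outset, she should examine acquisition and activity before claiming an extinction effect.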